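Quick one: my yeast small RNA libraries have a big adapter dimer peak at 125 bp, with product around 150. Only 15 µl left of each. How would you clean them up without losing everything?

I'd pool the libraries, provided their indexes differ, and purify them on a native 6% or 8% polyacrylamide TBE gel. Pooling reduces handling losses, and beads separate 125 from 150 bp poorly. Take half of each at most, balancing by the 150 bp peak, and keep the rest as insurance.

Spread the pool over a couple of lanes beside a low-range ladder, and run a 6% minigel at about 120 to 145 V for roughly an hour, keeping an eye on the dye front. Stain with SYBR Gold and cut about 140 to 160 bp under blue light, staying clear of the dimer.

Crush the slice and elute overnight in 300 µl of 0.3 M sodium acetate. Remove the gel with a spin filter, add 1 µl of GlycoBlue and three volumes of ethanol, chill, and spin for 30 minutes. Wash with 80% ethanol and resuspend in 10 to 12 µl. Expect to lose up to about half, and recheck the trace, because dimers cluster preferentially.

If the yield is too low, four to six PCR cycles with the outer P5 and P7 primers should rescue it, though any remaining dimer will amplify too. If your core has a Pippin Prep, a 3% cassette is a good alternative with less handling. Next time, try halving the adapter concentrations.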